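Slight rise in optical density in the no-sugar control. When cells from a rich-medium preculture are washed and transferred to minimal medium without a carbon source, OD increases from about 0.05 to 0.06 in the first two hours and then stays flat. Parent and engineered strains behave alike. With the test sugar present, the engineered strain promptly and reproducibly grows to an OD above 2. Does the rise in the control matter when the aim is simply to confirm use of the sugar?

No, it doesn't matter. A rise of 0.01 that stops after two hours is negligible beside reproducible growth to an OD above 2, and the control has done its job by showing that the medium and inoculum alone cannot support sustained growth.

A small early increase is normal after a rich preculture. Cells finish divisions already under way, draw on internal reserves and change size or shape, all of which affect light scattering. Traces of carried-over medium can contribute too. Since the parent and engineered strains behave alike, there is no reason to link it to the modification, and extra washes or a starvation step are unnecessary.

Plot the control as measured alongside the sugar curve, and note that OD without a carbon source rose from about 0.05 to 0.06 and then remained constant. It amounts to roughly half a percent of the increase with sugar, so correcting for it would change nothing.

The result confirms that the engineered strain grows on the sugar. To attribute that ability to the introduced genes, the relevant comparison is the parent in the same sugar medium, so include that curve in the figure if you are making that claim.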